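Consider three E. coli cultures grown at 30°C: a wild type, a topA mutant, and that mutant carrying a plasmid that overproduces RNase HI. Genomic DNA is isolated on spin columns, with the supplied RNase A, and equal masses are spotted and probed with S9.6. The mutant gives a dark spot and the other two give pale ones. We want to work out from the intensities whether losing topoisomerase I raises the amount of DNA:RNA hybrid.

Write each intensity as S = H + D + B, for hybrid, double-stranded RNA that escaped RNase A, and background. D can rise in the mutant and fall with RNase HI overproduction, just as H can. Pale, dark, pale is therefore possible even with H constant.

To isolate H, digest two equal portions of every sample with RNase III, which eliminates D, and include RNase H in the second. With complete digestion, S₁ = H + B and S₂ = B, which should be nearly blank. Hence H = S₁ − S₂. Compare the cultures on this difference alone.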